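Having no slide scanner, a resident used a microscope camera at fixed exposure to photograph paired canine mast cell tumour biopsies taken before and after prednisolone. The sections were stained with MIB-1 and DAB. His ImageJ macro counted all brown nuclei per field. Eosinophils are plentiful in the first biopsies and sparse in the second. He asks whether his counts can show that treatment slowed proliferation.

Granulocytes often pick up faint, nonspecific DAB, so losing eosinophils can mimic falling proliferation, whichever instrument takes the pictures. He should grade nuclei by central DAB intensity, using the pretreatment images to choose a limit that rejects recognisable eosinophils but retains clearly labelled tumour nuclei. With staining and illumination matched, he should compare strong nuclei per mm² of tumour within each pair, keeping the total counts alongside and flagging heavily inflamed biopsies as unreliable. This probably reduces the bias, but showing that the dark nuclei are neoplastic needs KIT/Ki-67 double labelling.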